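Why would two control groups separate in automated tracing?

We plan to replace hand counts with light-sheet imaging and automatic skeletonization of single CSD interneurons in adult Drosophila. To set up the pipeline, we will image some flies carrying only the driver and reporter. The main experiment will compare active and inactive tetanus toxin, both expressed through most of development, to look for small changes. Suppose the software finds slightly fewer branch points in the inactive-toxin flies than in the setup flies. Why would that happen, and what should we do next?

The inactive toxin control can slightly alter branching in this neuron, and nobody knows why. The evidence amounts to a passing observation with one stock, so even the direction isn't established. Residual toxin activity is possible, but so are the stock's genetic background and plain sampling variation. Your result alone would not distinguish them.

The consequence is the same whether a person or a program counts. If active toxin also lowers the count, comparing it only with a lowered control understates the change, and might hide it entirely.

1. Make the setup genotype a full experimental group. Rear reporter-only, inactive-toxin and active-toxin flies together, with the same driver and reporter.
2. Fix the imaging and tracing settings across groups, and do any manual editing blind.
3. Have the software report dendritic and terminal branch points separately for each singly labeled cell, since active toxin can drive them in opposite directions.
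4. Estimate each toxin line's difference from reporter-only, and their difference from each other, with confidence intervals.
5. If the gap between controls persists, compare reporter brightness, because a tracer can miss dim branches. Then test a backcrossed stock and an unrelated transgene. These checks may narrow down the cause, and you should do them before blaming residual activity.
6. If you want to attribute an active-toxin phenotype to lost neural activity, also run UAS-EGFP-Kir2.1 as a separate way of silencing the cell.

Don't build an offset into the pipeline or relabel the control as a weak toxin. You could drop the reporter-only flies for this neuron, driver and readout only if the interval between the controls excluded every shift you care about. Until it does, carry both controls through the experiment.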